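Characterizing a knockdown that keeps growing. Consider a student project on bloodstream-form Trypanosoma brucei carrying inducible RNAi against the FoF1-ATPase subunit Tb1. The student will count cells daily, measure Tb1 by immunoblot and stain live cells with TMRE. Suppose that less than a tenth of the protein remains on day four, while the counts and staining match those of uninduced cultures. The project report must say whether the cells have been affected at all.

Such results arise because the remaining complexes suffice to sustain growth and membrane potential, though probably with little in reserve. To expose the defect, measure the IC50 of carboxyatractyloside, which blocks the mitochondrial ADP/ATP carrier, in induced and uninduced cultures. Expect induction to lower it at least tenfold. The customary probe, oligomycin, moves only about twofold. The carrier itself is roughly halved, and either this loss or the scarcity of ATPase may account for the wider gap. The student should therefore run carboxyatractyloside curves and report ATPase loss when blue native immunoblots show fewer FoF1 complexes.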